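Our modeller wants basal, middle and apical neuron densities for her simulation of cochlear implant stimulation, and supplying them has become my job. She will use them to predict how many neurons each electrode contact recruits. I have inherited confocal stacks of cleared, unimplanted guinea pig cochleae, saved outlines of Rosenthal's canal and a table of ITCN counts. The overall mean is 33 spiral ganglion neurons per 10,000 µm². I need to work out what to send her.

My first concern is that 33 is high, since ears like these should be nearer 20. ITCN comes in two versions, and the one hosted by ImageJ reportedly runs at threshold 0.0 with no way to change it. It yields roughly 60% more detections than a manual count, which would fill her model with neurons that do not exist. Applying the usual conversion gives 33 × 0.63, or about 21. That fits, but I must confirm it by seeing whether the original installation has a threshold box.

Can I just rescale all three regions? No, because 0.63 is a loosely supported whole-cochlea average. The appropriate factor may be nearer a half in the middle turns and higher at either end, so one multiplier could distort her comparison between contacts.

Since I have the outlines, I'll reprocess them at 0.1 using the UC Santa Barbara version. A colleague can count a sample of those same areas blind. For each turn, I'll multiply the new densities by the sample's manual total divided by its automated total. She will get those values, along with the software source, threshold and factors.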